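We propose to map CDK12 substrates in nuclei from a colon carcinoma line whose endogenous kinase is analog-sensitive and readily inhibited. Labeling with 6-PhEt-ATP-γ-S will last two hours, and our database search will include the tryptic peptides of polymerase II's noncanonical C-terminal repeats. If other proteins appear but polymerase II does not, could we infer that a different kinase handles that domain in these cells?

Review: The consensus repeats' lack of trypsin sites comes to mind first, but searching the noncanonical repeats deals with it.

My concern is that a negative result is being trusted without evidence of sensitivity. Showing that an enzyme can be stopped does not measure how much it will make, and real products may stay invisible if enzyme is limiting or acceptor sites are already taken.

For CDK12 the reason remains open, but knock-in nuclei can miss precisely this substrate while revealing others. You might announce a cell-type difference that is merely a detection limit.

Your readily inhibited line may need more kinase before it can support mapping. Add a tagged CDK12-AS construct, establish increased expression by immunoblot, and pull down the tag to confirm cyclin K binding. Label these nuclei beside the plain knock-in and negative controls. If weak labeling is responsible, the specific thiophosphate signal should rise and the polymerase peptides should appear.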